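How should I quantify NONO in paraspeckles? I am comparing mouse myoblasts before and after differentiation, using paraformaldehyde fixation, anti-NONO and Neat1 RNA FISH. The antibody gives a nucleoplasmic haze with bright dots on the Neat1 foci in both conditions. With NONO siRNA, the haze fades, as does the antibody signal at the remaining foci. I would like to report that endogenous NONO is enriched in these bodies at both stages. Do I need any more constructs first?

The standard approach is to read localisation straight from the stain, and its weakness is that dark puncta can contain protein the antibody cannot detect. That matters when someone wants to claim absence on the strength of good staining elsewhere in the cell. They would first need to try that antibody on puncta visibly containing a fluorescent version of the target.

Your dots already stain at both stages, and knockdown reduces their signal. The antibody therefore detects NONO in the very structures you care about, and you need no new construct.

Go ahead with ordinary quantification. Outline the foci in the Neat1 channel so that NONO brightness does not determine which ones you pick. Measure mean NONO intensity within each outline and in nearby nucleoplasm, subtract background from both, and divide the first by the second. Ratios above one indicate enrichment. Keep acquisition settings matched, avoid saturation, and summarise by cell and then by independent culture. Show the siRNA images alongside, and describe the result as localisation, since overlap alone does not establish binding.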